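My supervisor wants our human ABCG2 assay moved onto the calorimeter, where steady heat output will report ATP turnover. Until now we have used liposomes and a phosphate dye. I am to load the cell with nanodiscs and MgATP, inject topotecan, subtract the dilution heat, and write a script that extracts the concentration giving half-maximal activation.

I mustn't force the fit upward. Topotecan activates ABCG2 in liposomes, but discs accelerate empty cycling so much that loading this substrate should reduce heat output, probably through slower domain closure.

I'll fit v = v_empty + f × (v_loaded − v_empty), with f saturating as concentration rises and either sign allowed. A separate run with the smaller estrone-3-sulfate should increase the heat, showing that the discs can go faster. If topotecan's decline repeats in fresh discs, I'll report half-maximal slowing, which is entirely compatible with its being transported.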